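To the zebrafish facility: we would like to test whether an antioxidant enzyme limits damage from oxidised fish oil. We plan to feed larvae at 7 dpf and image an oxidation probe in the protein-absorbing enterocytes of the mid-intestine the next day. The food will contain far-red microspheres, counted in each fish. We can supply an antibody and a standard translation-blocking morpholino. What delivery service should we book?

Unequal feeding would be the usual concern, but your microspheres will reveal that.

The booking depends on something else, which is that your target cells take in their surroundings wholesale. In cells like that, a molecule with little ability to cross membranes may still reach a useful level, because only a small share of a large intake has to get free.

Here the intake is pinocytosis from the gut lumen, and enough morpholino does avoid endosomal trapping. Booking gavage or ordering a conjugate would add cost, and perhaps irritation in a damage assay, to solve a problem that these enterocytes already solve.

You need only incubator space. Dilute the oligo to 20 µM in fish water, allowing 100 nmol for each 5 ml dish. Add larvae at 6 dpf, feed them after 24 hours, and maintain the oligo until imaging. That totals about 48 hours, which helps if the enzyme is stable. Set up siblings in matched control oligo. Restrict both imaging and antibody measurements to the absorbing segment, where uptake occurs. Knockdown will be partial, so check the remaining enzyme before calling any result negative.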